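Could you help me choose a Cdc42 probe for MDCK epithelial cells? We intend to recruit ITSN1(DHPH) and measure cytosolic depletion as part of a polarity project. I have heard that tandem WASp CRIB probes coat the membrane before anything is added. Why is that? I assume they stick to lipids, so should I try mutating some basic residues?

The tandem does reach the membrane before stimulation in HeLa cells expressing a recruitable activator, though this isn't established for MDCK. The reason is unsettled. Repetition might strengthen lipid binding, but the probe could instead be detecting Cdc42 that is already active, particularly with extra activator present. Your mutations would therefore rest on a guess. Fusing one WASp CRIB to dimericTomato helps either way: in HeLa it partly prevents the resting rim and about doubles the single domain's response. Leave the basic residues alone and begin your MDCK work with that fusion.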